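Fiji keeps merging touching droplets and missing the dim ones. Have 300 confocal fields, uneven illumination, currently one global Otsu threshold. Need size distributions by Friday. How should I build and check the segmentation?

Correct the illumination first, then detect droplets with a more sensitive threshold and split them with a seeded watershed. Global Otsu is dominated by the bright droplets, and no threshold alone will separate touching ones.

Build it on about ten fields covering your dimmest, brightest and most crowded conditions:

- Divide each raw image by a normalised flat field, ideally from a uniform dye solution. Otherwise use BaSiC, or a heavily blurred median of many fields.
- Apply a Gaussian blur of about 1 pixel, and subtract background with a rolling ball well above the largest droplet's radius.
- Threshold at about 3 to 5 noise standard deviations above background. If that varies too much, try Phansalkar in Auto Local Threshold on consistently scaled 8-bit copies.
- Fill holes and run Distance Transform Watershed in MorphoLibJ, raising the dynamic setting if single droplets split. For heavily overlapping ones, use Find Maxima seeds with Marker-controlled Watershed.
- Measure area and equivalent diameter, excluding edge objects and those under about 4 pixels across. Flag low circularity rather than filtering it out, since it reveals remaining merges.

A low threshold inflates bright droplets, so if brightness differs between conditions, redraw each boundary at half that droplet's height above local background.

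To check it, hand-mark droplets in crops from five to ten other fields, a few hundred in total, and outline about 50. Count misses, false detections, merges and splits, aiming for at least 90% precision and recall, with no diameter bias between conditions. Include a droplet-free control, and confirm that shifting the threshold by 20% leaves your conclusion unchanged.

If it still fails after half a day, switch to StarDist's pretrained fluorescence model, which suits round, touching objects, though large droplets may need downscaling.

Then freeze the settings, batch all 300 with a macro, and skim the saved outline overlays. Plot distributions per independent sample, state your size cutoff, and remember that a single confocal plane underestimates droplets cut away from their equator.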